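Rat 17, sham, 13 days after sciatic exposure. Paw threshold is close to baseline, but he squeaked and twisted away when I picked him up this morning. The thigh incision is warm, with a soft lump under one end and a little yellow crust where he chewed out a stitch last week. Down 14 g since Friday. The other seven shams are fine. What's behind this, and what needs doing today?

That sounds like a wound abscess where he chewed out the stitch. A seroma wouldn't explain the warmth, pain and weight loss, and his normal threshold argues against nerve injury.

Get the vet to see him today. He'll probably need it drained, cultured and flushed with saline under anaesthesia, with leftover suture removed and the muscle closure checked. Ask about antibiotics and analgesia, typically meloxicam at 1 to 2 mg/kg once he's hydrated. Don't withhold treatment for the study's sake.

Give wet food and clean bedding, weigh him daily and check his percentage loss against your humane endpoints. Deep infection, lethargy or continued loss may mean euthanasia.

Take him off testing, flag his recent readings and record the exclusion, since both infection and treatment confound pain measurements.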